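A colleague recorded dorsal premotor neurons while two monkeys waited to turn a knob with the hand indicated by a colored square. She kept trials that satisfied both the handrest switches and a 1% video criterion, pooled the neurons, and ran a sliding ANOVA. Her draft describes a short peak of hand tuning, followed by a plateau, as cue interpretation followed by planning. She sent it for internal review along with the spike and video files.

Try predicting the instructed hand from the video of the accepted trials, one monkey at a time. A finger can flex without releasing a switch or crossing the video criterion. If it does so mainly after one color, the ANOVA will count the associated firing as hand tuning, and pooling will conceal which animal supplied it.

Extract luminance and centroid position for both hands, subtract values taken before the square appears, and run cross-validated linear discriminant analysis through the cue and delay. Shuffle the labels repeatedly to establish chance. Plot the two hands individually, since only one may move.

Next, redraw the tuning figure for each monkey. A peak confined to an animal with predictive motion should be described as possibly movement-related. A peak in an animal with uninformative motion is better support for the draft, although muscle tension remains untested without electromyography. Judge the plateau separately, because it may hold up where the peak fails. Evidence tying such peaks to twitches is limited and correlational, so run the check before rewriting.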